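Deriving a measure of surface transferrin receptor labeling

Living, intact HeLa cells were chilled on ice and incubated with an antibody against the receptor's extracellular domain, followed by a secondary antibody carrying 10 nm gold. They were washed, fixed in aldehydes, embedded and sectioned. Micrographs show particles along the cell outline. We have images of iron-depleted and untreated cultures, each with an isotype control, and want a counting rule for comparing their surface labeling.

Begin with what places a particle in the image. An antibody must reach a site, bind it and remain through washing. The gold then lies within reach of that site.

First, decide which sites were available. When antibodies are applied to fixed, permeabilized tissue, both membrane sides are accessible, and the immunogen may predict the wrong one. K57/1 was raised against an extracellular Kv4.2 loop, yet labels the cytoplasmic side in aldehyde-fixed rodent brain. The evidence is narrow, but it is a reason to establish the side in such preparations. Here, both antibodies were applied to intact living cells and washed away before fixation. They could not cross the membrane, and the cold suppressed uptake. The usual extracellular counting rule therefore holds.

Second, derive the width of the counting band. Two antibodies and the gold can place a particle's center up to roughly 30 nm from its epitope. The receptor projects about 10 nm from the membrane, so a band extending 40 nm outward is reasonable. Use it for every image.

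Third, account for section thickness. An obliquely cut membrane overlaps nearby particles in projection, which can make external gold appear internal. Sample fields systematically from a random start, and measure only stretches with a sharp bilayer, whether or not they carry gold.

Fourth, account for the amount of membrane sampled. At constant section thickness, the expected count grows with membrane length. For N particles along L micrometers, the density is N/L.

Fifth, remove nonspecific binding using the matching isotype control:

D = N/L − N(control)/L(control).

Finally, calculate D(depleted)/D(untreated) for each independent culture pair and summarize across pairs. Because not every receptor acquires gold, this ratio measures relative surface labeling. It reflects relative receptor density provided that labeling efficiency is the same in both conditions.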